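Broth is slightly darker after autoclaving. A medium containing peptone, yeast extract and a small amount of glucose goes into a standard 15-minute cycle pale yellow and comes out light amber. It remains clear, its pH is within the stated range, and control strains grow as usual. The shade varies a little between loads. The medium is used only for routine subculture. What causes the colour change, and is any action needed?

This is ordinary Maillard browning, and no action is needed. During autoclaving, glucose reacts with amino groups in the peptone and yeast extract to form amber products. The shade varies because load size and bottle volume affect how long the broth stays hot.

With clear broth, the correct pH and normal control growth, it is fine for routine subculture. Note pale yellow to light amber as acceptable on the preparation sheet, and unload once it is safe to do so.

If you ever need paler broth, add the glucose after cooling from a filter-sterilised 20% stock. Investigate only if a batch turns distinctly brown, falls outside its pH range or grows the controls poorly.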